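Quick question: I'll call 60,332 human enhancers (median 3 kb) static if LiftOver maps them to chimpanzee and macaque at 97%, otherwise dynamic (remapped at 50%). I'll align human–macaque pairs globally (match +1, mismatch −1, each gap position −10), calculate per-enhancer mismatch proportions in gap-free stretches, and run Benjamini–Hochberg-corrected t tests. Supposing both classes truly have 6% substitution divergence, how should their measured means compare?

I notice that LiftOver's threshold concerns the fraction of bases mapped, so the dynamic class is selected for insertions and deletions. Global alignment with a steep linear gap cost works for sequences whose indels are rare and short, as in conserved coding regions. These enhancers lack that property.

Would misalignment matter? A few wrong bases beside gaps would add only tenths of a percentage point across 3 kb. A lone large indel is also manageable, because the length difference forces a gap, although it may fragment.

The trouble comes with offsetting indels. Two opposing gaps of length k cost 20k. Correctly aligned sequence scores about +0.88 per base, while out-of-register sequence, with roughly 75% mismatches, scores −0.5. Skipping both gaps therefore costs about 1.4 per intervening base, and wins whenever they lie within roughly 14k bases. Two 10-base indels can scramble up to 140 bases, and two Alu-sized ones can scramble most of an enhancer.

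Those stretches are gap-free, so they get counted. Just 100 misaligned bases lift a 3 kb enhancer from 6% to about 8.3%, and 300 lift it to about 13%.

I expect static enhancers to measure near or somewhat above 6%, and dynamic ones clearly higher, plausibly by several points or more. The t tests will probably declare this artefact significant despite correction. I'd realign with affine gap penalties, or count mismatches within the existing chain blocks, and check the pipeline on simulated pairs with 6% substitutions and realistic indels.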